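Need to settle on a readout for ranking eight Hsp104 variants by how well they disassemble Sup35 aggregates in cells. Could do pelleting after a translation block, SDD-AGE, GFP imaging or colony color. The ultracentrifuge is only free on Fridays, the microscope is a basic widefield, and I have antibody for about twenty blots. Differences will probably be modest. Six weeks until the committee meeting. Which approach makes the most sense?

I would use pelleting after a translation block for the ranking, with colony color as a cheap first pass. It gives you a number with a chance of resolving modest differences, but don't require soluble Sup35 to rise. Aggregates keep capturing monomer after synthesis stops, so the soluble pool can fall, especially in weak [PSI+], and better disassembly may show only as a smaller fall.

Express the variants from the same inducible promoter in one [PSI+] strain, so they cannot alter or cure the prion beforehand. Include wild type Hsp104 and empty vector every time. Induce briefly, add 100 µg/mL cycloheximide with and without 3 mM guanidine to inhibit Hsp104, and harvest at zero and one later point, probably 60 to 120 minutes. Snap freeze the cells during the week, then lyse on Friday, clear gently, and spin at 100,000 g for 30 minutes at 4 °C. Measure soluble Sup35 as a fraction of total, and rank by its after/before ratio, comparing with wild type's ratio rather than with 1.

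Without the guanidine samples, ten strains, two times, and total plus supernatant make 40 lanes, or about four blots with controls. Spend week one piloting the timing, linear range and wild type decline, including a [psi-] control and guanidine. Check that the supernatant signal is monomer, since small polymers can escape pelleting. Three independent replicates in weeks two to four bring you to about fourteen blots, leaving two weeks and some antibody for repeats and the guanidine samples from wild type and your best variants. If their advantage comes from release, guanidine should lower their ratios and restore any decline. This is indirect evidence, and Hsp104 variants may differ in guanidine sensitivity. Cut membranes to save antibody, check rotor capacity now, and measure Hsp104 levels, since expression differences can masquerade as activity.

If Fridays become the bottleneck, compare unboiled and boiled SDS samples on ordinary gels. Only nonamyloid Sup35 enters as monomer without boiling, so this asks a similar question without the spin. It is worth trying alongside the pilot.

SDD-AGE is better for showing polymer size changes in your top two or three variants, but is hard to quantify finely. Widefield GFP imaging will probably miss modest differences. Colony color reports propagation over many generations, and both too little and too much Hsp104 can give red colonies, so treat it as supporting evidence. If the replicates overlap, present the variants in tiers rather than forcing an order from one to eight.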